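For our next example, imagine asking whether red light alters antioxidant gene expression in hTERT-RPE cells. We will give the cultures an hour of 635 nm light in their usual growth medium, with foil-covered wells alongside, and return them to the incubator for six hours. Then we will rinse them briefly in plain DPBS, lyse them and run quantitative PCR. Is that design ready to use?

You may remember that plain DPBS causes trouble when these cells sit in it during illumination for a DAF-FM nitric oxide measurement. There, fuel sets the direction: pyruvate gives a rise, no substrate gives no change, and succinate gives a fall. But look at where our cells spend their time. They are in growth medium throughout exposure and recovery, and we measure RNA. The saline touches them for seconds before lysis, so it needs no pyruvate. Go ahead, normalize to stable reference genes, and compare illuminated wells with covered ones.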